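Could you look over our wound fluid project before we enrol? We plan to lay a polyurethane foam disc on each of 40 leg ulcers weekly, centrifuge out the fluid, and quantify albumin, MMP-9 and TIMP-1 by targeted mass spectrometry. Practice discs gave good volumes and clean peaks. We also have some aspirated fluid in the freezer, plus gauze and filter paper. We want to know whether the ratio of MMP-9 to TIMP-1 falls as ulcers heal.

Test the foam first. If it retains your proteins unequally, the ratio will be distorted however uniformly you sample. Fish mucus illustrates this: in salmon, wipes tend to lose C5, gauze IgM, and cotton both. Wound fluid needs its own check.

Split weak and strong aspirates among foam, gauze, paper and a tube without absorbent. Process them identically, adding internal standards after spinning. For each protein, calculate 100 × recovered concentration / control concentration. Choose materials with high, consistent recovery protein by protein, and use one disc only if it passes for all three.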